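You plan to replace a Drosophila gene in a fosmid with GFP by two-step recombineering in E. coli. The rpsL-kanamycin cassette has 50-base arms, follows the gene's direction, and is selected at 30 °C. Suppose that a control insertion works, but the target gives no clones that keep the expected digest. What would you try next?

Model answer. Repeating the experiment would preserve one untested choice, the direction of the temporary insert. A piece destined for removal must still be tolerated while its carrier multiplies, and if one arrangement is unstable, every repeat meets the same obstacle.

The working control makes a general recombination failure unlikely. In a human transthyretin BAC, the same cassette yields stable intermediates against the gene but not with it, for unknown reasons. That is only a lead for a fly fosmid, but it means that the target should not yet be abandoned as uneditable.

Flip the cassette next. Retain the arms, swap the primers' 24-base cassette-binding segments, and screen both junctions with primers re-paired to suit. Retransform and regrow the positives. If orientation was the obstacle, they should keep the expected digest and streptomycin sensitivity, and can then be exchanged for GFP in the gene's direction.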